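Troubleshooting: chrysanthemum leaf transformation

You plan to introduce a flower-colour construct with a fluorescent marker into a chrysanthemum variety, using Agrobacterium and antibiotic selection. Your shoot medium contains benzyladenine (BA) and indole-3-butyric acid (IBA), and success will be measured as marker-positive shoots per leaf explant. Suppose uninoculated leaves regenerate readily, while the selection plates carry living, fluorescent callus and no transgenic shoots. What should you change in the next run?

Make a different auxin your first trial. Persistent fluorescent callus shows that gene transfer is occurring, and vigorous controls show only that the medium suits untransformed leaves. Working solely on infection conditions, or on the amounts of BA and IBA, can leave a productive medium undiscovered.

This pattern is known in leaf explants of Podarok Magaracha grapevine under kanamycin. A BA and IBA medium that regenerates most untransformed explants gives no transgenic plants, even with the IBA raised. With roughly 0.4 mg/L indole-3-acetic acid (IAA) substituted, occasional transgenic shoots appear. The advantage is not established for other species or selection agents, so check it in your chrysanthemum as follows.

1. Make two media. One is your current recipe, and the other differs only in having IAA in place of IBA, starting at 0.4 mg/L.

2. Share one inoculated batch between them, with the same selection and lighting. Do not substitute uninoculated leaves to save effort, because their response is no guarantee of transgenic shoots.

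3. Begin with several hundred explants on each medium and adjust as needed. A handful of shoots or none on both leaves the question open.

4. For each medium, divide the number of independent marker-positive shoots by the number of explants, and compare the two figures.

5. If you then screen concentrations, use small auxin increments, as the useful window seems narrow in the grapevine. Cross 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L auxin with 1.5, 2.0, 2.5 and 3.0 mg/L BA.

6. Let positive shoots elongate on their explants in darkness before rooting, and log confirmed plants apart from fluorescent shoots.

Budget for a modest recovery. In the grapevine, even a productive medium gives fluorescent shoots on no more than a few percent of explants, and most fail to elongate. Take forward the medium that yields more transgenic shoots under selection, and size production runs in hundreds of explants.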